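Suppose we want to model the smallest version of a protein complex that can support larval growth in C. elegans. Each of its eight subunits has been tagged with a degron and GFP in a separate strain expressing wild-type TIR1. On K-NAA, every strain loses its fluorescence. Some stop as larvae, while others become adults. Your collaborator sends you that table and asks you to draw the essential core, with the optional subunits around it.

Every subunit you draw as optional rests on a negative result, so those results need checking before you draw anything. Change the auxin to IAA and a strain that grew up may now arrest. Your core would then be missing a member. You might object that the GFP disappeared, but equally good clearance can accompany quite different phenotypes. Nor is IAA always the stronger compound. We do not know why they differ, or how often, because few targets have been examined.

So ask for a fuller table. Each strain and the TIR1-only parent should be grown on 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium. Have your collaborator stage at least 100 synchronized animals per condition daily for four days, look at adult gonads, and check GFP across tissues after at least two hours.

Now place a subunit in the core if either auxin reproducibly arrests development while controls thrive. Place it provisionally outside only if both give verified depletion and normal development, and confirm that placement with a null allele.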